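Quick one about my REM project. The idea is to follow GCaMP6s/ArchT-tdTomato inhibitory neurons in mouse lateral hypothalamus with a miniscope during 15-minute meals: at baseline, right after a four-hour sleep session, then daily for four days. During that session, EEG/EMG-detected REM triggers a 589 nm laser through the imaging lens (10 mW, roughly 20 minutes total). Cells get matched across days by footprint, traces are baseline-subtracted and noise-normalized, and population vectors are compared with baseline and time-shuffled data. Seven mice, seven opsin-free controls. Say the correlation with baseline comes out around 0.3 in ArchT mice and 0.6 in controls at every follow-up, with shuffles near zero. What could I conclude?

A drop that persists for days made me wonder about bleaching, since dimmer cells give noisier vectors and lower correlations even after normalization. But GCaMP6s absorbs almost nothing at 589 nm, and halving the correlation would take a substantial loss of signal. Your controls, assuming they get the same laser, also share any bleaching, heating and repeated blue imaging light, so those are poor explanations for the gap.

Cell matching errors could lower correlations too, but they would have to be much worse in ArchT mice from the first follow-up onward. With identical optics and registration, that seems unlikely.

The real limit is timing. You only silence during REM, so you can't tell whether 20 minutes of inhibition in another state would do the same.

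You could conclude that ArchT silencing of these neurons during one session's REM sleep alters their feeding-related population pattern, beyond normal drift, for at least four days. The pattern is partly preserved, since 0.3 remains above shuffle. To claim that the effect is specific to REM, add a group given matched silencing during wake or non-REM.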